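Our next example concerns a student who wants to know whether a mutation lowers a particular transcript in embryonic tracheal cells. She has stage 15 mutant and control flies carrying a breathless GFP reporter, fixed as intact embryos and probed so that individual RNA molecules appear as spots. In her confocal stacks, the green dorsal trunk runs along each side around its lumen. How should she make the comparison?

Outline the trunk by its shape, blind to genotype, and count the spots within its cells. Divide by cellular volume and compare genotypes, treating each embryo as one replicate. Now, had she dissociated these embryos and collected everything green, she would also have gathered amnioserosa, endoderm, lateral ectoderm and midline. But her embryos are intact, and she can see which cells form the tube. Fluorescence elsewhere contributes nothing to her counts. Breathless serves perfectly well here, and she can call her measurement tracheal.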